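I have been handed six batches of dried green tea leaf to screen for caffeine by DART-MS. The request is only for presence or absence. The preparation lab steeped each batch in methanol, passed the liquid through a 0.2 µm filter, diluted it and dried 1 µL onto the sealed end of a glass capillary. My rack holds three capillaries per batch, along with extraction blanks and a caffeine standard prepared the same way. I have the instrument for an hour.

Before starting, I ask whether the gas could carry anything but vapour into the inlet. That happens with loose powder and liquid drops, and also with dried leaves held in forceps, which can char and flake. Had I been given the tea itself, I would put 10 mg in the tip of a folded filter-paper cone and clamp it on the gas axis, so that caffeine could escape while the fragments stayed behind.

These samples, however, have been filtered and dried onto glass. The leaf solids never reached my rack, and there is no liquid left to spray. Paper would have nothing to retain and might cost me signal.

I will run the capillaries in the usual way. An extraction blank goes first, then the standard to confirm m/z 195.088 in positive mode, then clean glass to see that the signal has fallen. Each batch follows in triplicate at a fixed position, with routine blanks between batches. I will report caffeine wherever the replicates stand clearly above the extraction blank.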